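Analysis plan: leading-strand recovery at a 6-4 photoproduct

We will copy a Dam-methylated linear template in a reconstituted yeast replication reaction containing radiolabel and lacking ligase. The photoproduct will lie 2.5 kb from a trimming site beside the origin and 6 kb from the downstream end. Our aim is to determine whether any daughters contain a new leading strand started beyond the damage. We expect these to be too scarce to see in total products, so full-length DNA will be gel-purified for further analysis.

We will select gapped molecules using DpnI plus cumulative digests at unique sites 20, 55 and 85 nucleotides downstream. The first cut alone can spare lagging-strand daughters, whereas restart gaps can outreach all three. Because this spacing is only provisionally supported, we will inspect every digest on native/denaturing two-dimensional gels. We will use the smallest window that clears Okazaki fragments while keeping the 2.5 kb stalled strand and nearly 6 kb restart strand, reporting recovery as a minimum. Downstream cleavability will not count as confirmation, since both daughter types share it.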